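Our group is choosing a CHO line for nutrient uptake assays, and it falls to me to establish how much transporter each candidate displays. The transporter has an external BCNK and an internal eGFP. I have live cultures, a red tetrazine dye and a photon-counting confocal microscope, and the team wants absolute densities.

It is tempting to calculate the yield from the rate constant. However, live-cell labeling tends to stall after its first minute or two, leaving something like a fifth of an exposed site stained. That estimate has a slim basis, labs disagree about it, and my cells and dye may behave differently. I need my own calibration.

I will begin with 1.5 µM dye for five minutes on ice, using pre-chilled cells. An apparent plateau will not mean completion. Harder staining offers shrinking gains, and any higher dose would need a tolerance test.

For both fluorophores, solution correlation spectroscopy at the imaging settings will give me B = count rate / particle number. I must dequench the dye first, using 500-fold excess BCNK for half an hour.

With twenty cells per line and a common membrane mask, I can calculate N = mean counts / (dwell time × B). The transporter number is N(eGFP) / 0.8, allowing for dark eGFP. Dividing N(dye) by that number gives the labeled fraction. Dividing the transporter number by πw₀z₀, from the lateral and axial focal radii, gives equatorial density.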